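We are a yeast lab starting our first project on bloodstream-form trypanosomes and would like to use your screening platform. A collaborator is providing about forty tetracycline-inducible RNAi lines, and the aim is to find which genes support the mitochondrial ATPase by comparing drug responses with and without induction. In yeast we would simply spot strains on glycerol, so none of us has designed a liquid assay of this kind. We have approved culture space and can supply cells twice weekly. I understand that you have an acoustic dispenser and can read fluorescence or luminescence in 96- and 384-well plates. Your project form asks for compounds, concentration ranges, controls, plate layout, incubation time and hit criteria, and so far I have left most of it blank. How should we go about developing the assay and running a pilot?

Start with a 96-well resazurin pilot using the parent and two known, viable ATPase knockdowns, one only partially induced. Bloodstream forms use the enzyme to maintain membrane potential, so look for drug sensitization. Try carboxyatractyloside first. It blocks the carrier importing the enzyme's ATP and can reveal depletion that barely shifts oligomycin sensitivity.

- Test ten threefold dilutions from low millimolar carboxyatractyloside (check solubility and cost), 10 µg/mL oligomycin, 1 mM SHAM and 50 µM FCCP.
- Preinduce for about four days with 1 µg/mL tetracycline, maintaining it throughout. Examine lines that stop growing earlier, by native gel.
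- Seed about 1,000 cells in 200 µL, incubate for 48 hours, then add resazurin for 6 to 24 hours, checking linearity.
- Pair induced and uninduced duplicates on each plate, with vehicle and cell-free controls, matched DMSO below 0.5%, and medium-filled edges.
- Call hits when the uninduced/induced EC50 ratio exceeds parental scatter across three runs, normalizing to each culture's vehicle control.

Screen all forty with the best discriminator, then confirm hits by native gel and a carrier blot, since carrier defects could also score.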